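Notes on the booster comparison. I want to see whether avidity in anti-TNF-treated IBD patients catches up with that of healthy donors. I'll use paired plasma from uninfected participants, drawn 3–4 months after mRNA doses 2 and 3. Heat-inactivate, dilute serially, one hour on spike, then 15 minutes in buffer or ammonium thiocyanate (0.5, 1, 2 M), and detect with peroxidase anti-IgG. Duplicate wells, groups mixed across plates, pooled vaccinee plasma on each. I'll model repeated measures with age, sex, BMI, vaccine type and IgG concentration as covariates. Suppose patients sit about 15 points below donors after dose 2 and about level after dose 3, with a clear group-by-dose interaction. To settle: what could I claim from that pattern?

I could claim that anti-TNF-treated patients have lower anti-spike IgG avidity after two doses and catch up to about the healthy donor level after the third, as measured 3–4 months after each.

The interaction is the key evidence, because it directly tests whether the gap narrows. I'll report it with the adjusted group differences at both visits, and the confidence interval after dose 3 will show how close "level" is. Pairing means that the same people make up both comparisons. Mixed plates and the pooled control guard against assay drift, while the dilution series and IgG adjustment make antibody quantity an unlikely explanation.

Could draw timing do it, given that avidity keeps maturing? Both groups share a one-month window, so their average intervals would probably differ by days, or a couple of weeks at worst. By then maturation is gradual, and that offset is far too small to account for 15 points.

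The wording for the write-up is that the third dose closes the avidity gap in these patients.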